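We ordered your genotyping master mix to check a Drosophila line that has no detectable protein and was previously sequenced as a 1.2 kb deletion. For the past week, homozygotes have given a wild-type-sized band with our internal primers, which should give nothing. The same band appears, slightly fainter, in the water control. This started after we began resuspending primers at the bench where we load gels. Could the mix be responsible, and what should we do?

The mix is unlikely to be the original source. A band in the water control that appeared after you started handling primers at the gel bench points to carryover of old PCR product, most likely into the primer stocks. An opened tube of mix could have picked it up since, as could your water or pipettes. These runs give you no reason to doubt the deletion, but genotype calls from the past week need repeating.

1. Discard the primers resuspended at that bench, including the concentrated stocks, along with their dilutions and any opened water or buffer.
2. Set up a PCR area away from gels, with its own pipettes, racks and filter tips. Wipe surfaces with fresh 10% bleach, leave it for 10 minutes and rinse with water. Ethanol will not destroy DNA.
3. Resuspend new primers there at 100 µM and freeze small 10 µM working aliquots. Aliquot an unopened tube of mix too.
4. Make fresh fly preps, since the old ones may also be contaminated.
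5. Run homozygotes, a heterozygote, wild type and two or three water controls, adding the wild-type DNA last. Include primers for an unrelated gene to show that the mutant DNA amplifies.

To test the mix directly, run water controls with the opened and unopened tubes side by side, using new primers and water. A band with only the opened tube means that tube should be discarded. If both give a band, try borrowed pipettes in another room and a different lot of mix, and send us the lot number and gel image if the band follows the lot.

If contamination persists, switch to primers flanking the deletion, which cannot amplify the old internal product. They are worth having anyway, because the mutant gives a positive result, a band 1.2 kb shorter than wild type. Should fresh homozygotes still give the internal band once the water is clean, check the stock for stray flies or misscored heterozygotes.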